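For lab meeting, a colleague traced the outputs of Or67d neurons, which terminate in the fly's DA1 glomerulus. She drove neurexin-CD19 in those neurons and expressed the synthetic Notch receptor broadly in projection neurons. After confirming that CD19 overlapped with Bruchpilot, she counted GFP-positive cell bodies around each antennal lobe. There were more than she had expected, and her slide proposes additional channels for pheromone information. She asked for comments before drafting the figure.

The extra cells do not yet support extra channels. Neurexin-targeted ligand can label projection neurons belonging to other glomeruli, most likely because some remains on axon shafts and signals at ordinary contacts. Bruchpilot overlap shows where ligand is concentrated, but cannot show where it is able to activate receptor.

She should follow each cell to its dendrites using a membrane-bound reporter. Uniglomerular neurons with dendrites outside DA1 count as errors, while multiglomerular neurons belong in a separate tally. If errors exceed those in flies lacking the ligand driver, she should discard the construct.

I would run the same count with CD19 placed after the transmembrane segment of neuronal synaptobrevin, and with CD19 at syndecan's amino terminus. Both should be paired with the receptor bearing neuroligin's intracellular domain. These tend to respect glomerular boundaries, although experience differs across labs and she must confirm it for DA1.

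She should also check that the expected DA1 neurons appear. Any additional cells labeled by a passing ligand are then candidates for paired recordings or electron microscopy.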